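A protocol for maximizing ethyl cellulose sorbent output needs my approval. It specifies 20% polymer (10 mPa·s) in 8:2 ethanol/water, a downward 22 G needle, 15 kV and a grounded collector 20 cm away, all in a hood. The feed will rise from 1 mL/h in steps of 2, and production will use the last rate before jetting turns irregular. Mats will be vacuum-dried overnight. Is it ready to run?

The selection rule assumes that all the good settings lie next to one another. A search that halts at its first failure can never reach a second working region, and one may exist wherever speed alters the balance between competing processes. Repeating the search just returns the same reassuring answer.

Here the rule will trip by about 10 mL/h, as clogging and instability grow. We would record a slow feed as the optimum and might make a few tenths of a gram per hour, when about 25 g/h is possible.

This particular solution can still jet intermittently at 20–60 mL/h but settles at 100–150 mL/h, probably because it then leaves the tip faster than it can dry. The cone recedes into the needle, and the jet lays down porous, bead-free microfibers with better uniformity than at 1 mL/h.

I will approve the protocol once the ramp is replaced by fixed runs at 1, 10, 30, 60, 100 and 150 mL/h, all to be completed. The operator should confirm that the pump sustains the pressure, treat a hidden cone as normal, and dry, weigh and image ten minutes' product from each run. Production gets the highest rate that repeatedly jets steadily and gives separate fibers without beads.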